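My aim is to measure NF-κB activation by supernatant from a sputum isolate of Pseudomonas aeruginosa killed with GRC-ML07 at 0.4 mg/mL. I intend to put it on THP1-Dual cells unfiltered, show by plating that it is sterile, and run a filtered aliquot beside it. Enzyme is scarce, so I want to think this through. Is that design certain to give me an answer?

It is certain to keep my main sample from losing anything to a filter, and that matters most. When this lysin kills P. aeruginosa at 1 mg/mL, the supernatant activates NF-κB and 0.22 µm filtration abolishes the response. Testing filtrate alone gives a false negative there. My isolate and lower dose may behave differently, including in how completely the bacteria die, so the run has to carry its own checks.

First, I'll treat the harvested bacteria and collect a single batch of supernatant. Most stays as it is, and the remainder goes through a 0.22 µm membrane, making filtration the only difference between them.

Second, I'll plate 100 µL from each tube on Mueller–Hinton agar and leave the plates overnight at 37 °C. Any colony disqualifies the batch, because living bacteria would confound the reading. In that event I'll revisit the killing conditions and start again, since rescuing the batch by filtration could remove what I came to measure.

Third, I'll add 20 µL of each portion to wells holding 50,000 monocytes in 180 µL. Other wells get buffer or lysin alone. After 20 hours of incubation, I'll read the NF-κB reporter and check viability.

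Fourth, provided the plates are clear and the monocytes are alive, I'll compare the pair. A weaker filtrate means that filtering understates the activity. Matching signals that exceed the controls without saturating the assay mean that filtering is acceptable for this preparation, membrane and readout. If neither rises above baseline, I will have learned nothing about filtration.

Finally, I'll describe the result as supernatant activity, since the whole lysate may contain more. The design is worth the enzyme, and I'll go ahead with the sterile, unfiltered portion as the basis of my conclusion.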